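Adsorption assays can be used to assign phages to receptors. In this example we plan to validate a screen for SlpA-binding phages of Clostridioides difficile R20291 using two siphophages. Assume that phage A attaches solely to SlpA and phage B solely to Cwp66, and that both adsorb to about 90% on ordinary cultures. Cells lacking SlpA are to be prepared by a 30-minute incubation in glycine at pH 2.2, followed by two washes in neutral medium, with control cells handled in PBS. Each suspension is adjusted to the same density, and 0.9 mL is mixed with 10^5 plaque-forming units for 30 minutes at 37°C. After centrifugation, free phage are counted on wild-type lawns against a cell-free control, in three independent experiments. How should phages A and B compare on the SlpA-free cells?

Both phages should adsorb poorly, with most of the input remaining free, while PBS-treated cells still adsorb about 90% of each.

Low-pH glycine does not remove SlpA selectively. Cwp66 and the other Cwp proteins are held noncovalently on the wall by the same type of CWB2 anchoring domains, and are extracted along with it. Phage A therefore loses its receptor, but so does phage B, which would be wrongly scored as SlpA-binding. Residual protein may allow some adsorption, but cannot be relied on to separate them.

This screen shows only dependence on acid-extractable surface material. To assign SlpA, use an slpA-null mutant and its complemented strain, confirming that Cwp66 remains displayed.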